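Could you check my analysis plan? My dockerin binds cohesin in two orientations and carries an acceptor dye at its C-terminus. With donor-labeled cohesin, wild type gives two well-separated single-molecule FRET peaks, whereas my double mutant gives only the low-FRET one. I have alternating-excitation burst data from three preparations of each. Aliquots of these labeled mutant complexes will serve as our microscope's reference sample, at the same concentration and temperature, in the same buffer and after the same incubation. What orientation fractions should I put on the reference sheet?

The usual approach is to count the molecules in each peak, and its flaw is that the count describes the protein with its dyes attached. Even a terminal dye can destabilize one orientation enough to make a weak mutation look like a knockout, while labeled wild type keeps both peaks. Anyone planning to use the mutant unlabeled would have to compare its labeled and unlabeled forms by an independent readout, since the missing orientation could still be the majority without dye.

Your reference sample, however, is the very material you measured, under the same conditions. Any effect of the dyes belongs in your answer, so go ahead and count.

1. Apply your normal corrections for background, donor leakage, direct acceptor excitation and detection efficiency.
2. Select bursts by stoichiometry, keeping those with an active donor and acceptor. Donor-only molecules would otherwise inflate your low-FRET peak.
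3. Fit wild type with two components to establish their positions and widths.
4. Check that the mutant's peak matches the low-FRET component, then fit the mutant with both shapes fixed and their areas free.
5. Calculate the high-FRET fraction as f = high-FRET area / total area. The low-FRET fraction is 1 − f.
6. Vary the burst threshold to make sure that your selection does not favor one population.
7. Analyze each preparation separately, and report the mean and spread. If the high-FRET area cannot be distinguished from background, give an upper limit for it.

On the sheet, list the fractions together with the dyes, attachment sites, buffer, concentration, temperature and incubation time. The data you already have are sufficient for this purpose.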